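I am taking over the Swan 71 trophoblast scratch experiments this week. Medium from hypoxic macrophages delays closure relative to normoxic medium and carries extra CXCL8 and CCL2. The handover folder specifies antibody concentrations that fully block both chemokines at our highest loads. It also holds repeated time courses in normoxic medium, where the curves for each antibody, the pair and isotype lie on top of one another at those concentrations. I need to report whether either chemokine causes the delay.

Before I plate anything, I should settle whether full blockade is a fair test. It fails when trophoblasts depend on ordinary levels of these chemokines and are hindered only by the surplus. Stripping everything out then keeps them slow, and the warning is that antibody slows the control wells too. Our normoxic time courses address exactly that. Neither antibody nor the pair changes closure, so under our conditions the cells manage without the baseline signal. I'll use the saturating concentrations as written.

1. I'll measure both chemokines in each new pair of media to confirm that the loads are within the range our antibodies cover.

2. I'll give each medium anti-CXCL8 alone, anti-CCL2 alone and both together, since one chemokine might maintain the delay when the other is blocked. Isotype wells will match the total IgG in each condition, and serum wells will show that the cells can migrate.

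3. I'll preincubate the media with antibody, scratch confluent monolayers, rinse away loose cells and add the media. I'll photograph the same fields immediately and again before the control gaps shut.

4. I'll calculate percentage closure as 100 × (starting area − remaining area)/starting area.

5. I'll express rescue as (hypoxic with antibody − hypoxic with isotype)/(normoxic with isotype − hypoxic with isotype). One means that closure is fully restored, and zero means that nothing was gained.

6. I'll repeat this with independent macrophage preparations before drawing a conclusion.

Recovery with one antibody would implicate its target, and recovery only with the pair would suggest that both contribute. If nothing recovers, I can reasonably turn to other components of the hypoxic medium. The folder covers scratch closure only, so if we later add invasion or tube formation, I'll check how blockade affects the controls in those assays.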